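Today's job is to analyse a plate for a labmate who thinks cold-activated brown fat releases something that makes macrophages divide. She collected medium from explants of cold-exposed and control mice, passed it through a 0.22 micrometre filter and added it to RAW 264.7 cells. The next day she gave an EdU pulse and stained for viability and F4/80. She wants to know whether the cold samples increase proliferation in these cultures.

I should compare the EdU-positive fraction of live F4/80+ cells between treatments, just as she intended. That readout becomes ambiguous in digests of cold brown fat, where monocyte-derived dendritic cells share F4/80 with macrophages and may account for much of the cycling. Her wells contain a macrophage cell line, and the tissue contributed only filtered medium. There is no dendritic cell population to separate, so extra identity markers would add nothing.

I will gate live singlets, set the threshold from cells given no EdU and calculate the labelled fraction in each well. Wells that received medium from the same mouse will be averaged, making the donor the unit of comparison. I will also look at viability and cell counts to see whether any extra DNA synthesis comes with growth. These cells cycle readily, so the baseline may leave little room for an increase.

Higher labelling and counts can be reported as increased proliferation of RAW 264.7 macrophages in response to medium from cold-exposed tissue.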